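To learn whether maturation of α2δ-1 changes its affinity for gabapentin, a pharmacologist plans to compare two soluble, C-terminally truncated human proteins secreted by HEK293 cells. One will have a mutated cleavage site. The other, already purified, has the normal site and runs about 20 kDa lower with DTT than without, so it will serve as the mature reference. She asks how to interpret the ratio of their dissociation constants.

The ratio reflects maturation only if the reference is cleaved. Such constructs show that gel shift while mostly uncleaved, and still bind gabapentin, so a ratio near one could simply compare two single chains.

Cleavage leaves δ attached through disulphides. It follows that full reduction must strip a cleaved reference of its C-terminus and about 11 kDa plus glycans. Blot for δ and measure intact mass, both before and after reduction. If the main species keeps its δ signal and its mass, the reference is mostly uncleaved, and the ratio cannot answer her question.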